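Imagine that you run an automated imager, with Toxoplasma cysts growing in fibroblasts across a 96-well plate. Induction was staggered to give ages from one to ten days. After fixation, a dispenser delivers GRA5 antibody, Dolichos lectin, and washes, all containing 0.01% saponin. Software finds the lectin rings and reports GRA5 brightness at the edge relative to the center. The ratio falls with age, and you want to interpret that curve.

Reprogram the dispenser to give 0.01% saponin for just 10 minutes, followed by detergent-free solutions. The robot treats wells identically, but mature cysts lose GRA5 to lingering saponin more readily, so extraction alone could draw your curve. See whether the decline survives the pulse.

There is a price, because lectin will now miss walls at days 1 to 3, and so will your software. Find cysts by transmitted light and a bradyzoite marker. At every age, keep neighboring wells in continuous saponin, and others in 0.2% Triton X-100, which reveals day-1 walls.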